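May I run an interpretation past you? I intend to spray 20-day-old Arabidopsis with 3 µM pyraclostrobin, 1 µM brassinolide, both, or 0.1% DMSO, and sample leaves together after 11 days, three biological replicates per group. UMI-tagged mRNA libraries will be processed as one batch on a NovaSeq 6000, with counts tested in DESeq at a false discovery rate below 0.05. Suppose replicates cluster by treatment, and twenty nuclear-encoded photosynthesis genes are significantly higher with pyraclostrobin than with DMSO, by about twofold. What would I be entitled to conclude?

In this kind of library, each captured molecule receives a UMI before amplification, so PCR copies can be collapsed into a single count. DESeq then adjusts for library size and asks whether the difference between groups is large relative to variation among replicates. What you measure is each transcript's abundance relative to the rest of the mRNA pool.

Could the preparation or analysis have manufactured your twofold difference? Capture, reverse transcription and mapping certainly favour some transcripts over others. But you are comparing each gene with itself, in the same genotype, so those preferences largely cancel. To create this result, a bias would have to act differently on the pyraclostrobin samples, consistently across replicates. You are harvesting together and processing one batch, and the UMIs deal with uneven amplification, so I see no plausible route to that. Photosynthesis transcripts are also generally abundant, making counting noise small, and DESeq's median-based normalisation is not easily pulled around by twenty genes. Clustering by treatment fits a reproducible biological response. I would take the difference as real.

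You are entitled to conclude that pyraclostrobin treatment raised the relative transcript abundance of these twenty nuclear-encoded photosynthesis genes about twofold over the DMSO control, in leaves sampled 11 days after spraying. Three biological replicates are reasonable support for significant changes of that size in well-expressed genes. Give the individual fold changes and adjusted P values, and state that the false discovery threshold of 0.05 applies to the full list of genes called significant.

That is a conclusion about RNA levels; whether the leaves also fix more carbon is a separate question for gas exchange. For this result, I would write: "Pyraclostrobin increased the expression of twenty nuclear-encoded photosynthesis genes approximately twofold at 11 days after treatment."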